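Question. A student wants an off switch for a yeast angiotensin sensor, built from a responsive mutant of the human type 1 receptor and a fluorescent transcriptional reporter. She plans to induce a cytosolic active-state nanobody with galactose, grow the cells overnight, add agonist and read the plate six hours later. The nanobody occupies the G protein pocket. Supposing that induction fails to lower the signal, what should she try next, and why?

Model answer. The intended blocker shares a cell with its target through many hours of protein production. Under those conditions, binding can alter how much target reaches its workplace as well as how well it works there. Output is roughly the product of the two.

Here the target is a human receptor that yeast may deliver inefficiently. If, for illustration, each receptor keeps half its signaling but six times as many reach the surface, output triples. She might blame weak binding and choose a tighter relative, which could make the sensor brighter still.

Active-state nanobodies can boost this receptor's agonist response twofold to over tenfold while leaving baseline alone, probably by chaperoning it. An active-state nanobody can also silence the adenosine A2A receptor, so pocket occupancy predicts neither outcome. She should first titrate agonist with her nanobody and an irrelevant one, comparing background-subtracted output at zero and maximal dose. She should then measure surface receptor, which should rise with signaling if chaperoning is responsible. If her binder enhances, she should choose a replacement by its measured inhibition in this strain.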